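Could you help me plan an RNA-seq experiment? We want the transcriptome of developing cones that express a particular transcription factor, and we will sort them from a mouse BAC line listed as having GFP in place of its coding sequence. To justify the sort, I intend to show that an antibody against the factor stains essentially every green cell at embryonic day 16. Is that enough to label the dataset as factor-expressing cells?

Not yet. Some BAC reporters retain a native fragment fused to GFP, and the antibody can stain that fusion, so even wrongly green cells would pass. Sequence the junction from the 5′ untranslated region into GFP, check retained residues against the immunogen, and stain nontransgenic retina alongside transgenic retina without anti-GFP. Meanwhile, compare how an independent cone marker overlaps with the factor in nontransgenics and with GFP in age-matched transgenics. Agreement supports similar populations, without verifying each sorted cell. Until the antibody is cleared, label the dataset as GFP-positive cells.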